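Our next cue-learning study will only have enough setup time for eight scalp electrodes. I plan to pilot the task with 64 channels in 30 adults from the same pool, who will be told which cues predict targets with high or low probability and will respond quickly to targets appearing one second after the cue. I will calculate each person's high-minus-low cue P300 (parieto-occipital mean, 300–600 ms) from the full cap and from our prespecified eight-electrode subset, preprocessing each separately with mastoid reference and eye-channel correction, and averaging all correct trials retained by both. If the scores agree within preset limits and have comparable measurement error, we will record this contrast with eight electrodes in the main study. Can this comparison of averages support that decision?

The comparison will transfer if the eight channels behave in your pilot as they would when recorded alone. That could fail if they borrowed information from the full cap through an average reference, interpolation or component-based cleaning. You preprocess separately with mastoids and eye channels, so the subset's signal depends only on inputs you can record again.

Keeping trials retained by both pipelines does let the full cap exclude some that the subset would accept. However, those extra rejections would arise mainly at electrodes outside your subset, while artifacts at the measuring sites, mastoids and eyes face the subset's own screening. Matching trials also isolates the effect of the montage.

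The two scores share electrodes and noise, so close agreement is expected. That would be a problem for a claim of independent validation, but you are asking whether dropping the other electrodes loses anything. Your preset limits test for changes in individual scores, and the error comparison tests for lost precision.

Averaging could conceal changes during learning, but your participants are told the probabilities, and the quantity you are validating is the mean contrast you intend to record. Targets arrive 400 ms after the window closes, so target-evoked activity and the responses to it fall outside it. Anticipatory activity could begin within the window and differ between cues, but both montages see the same activity on the same trials. If they weight it differently enough to matter, your agreement test will show that. Using the same task and participant pool makes the result relevant to the main study.

Yes, this comparison can support the decision. Run the pilot as planned and, if it meets your criteria, record this contrast with eight electrodes.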